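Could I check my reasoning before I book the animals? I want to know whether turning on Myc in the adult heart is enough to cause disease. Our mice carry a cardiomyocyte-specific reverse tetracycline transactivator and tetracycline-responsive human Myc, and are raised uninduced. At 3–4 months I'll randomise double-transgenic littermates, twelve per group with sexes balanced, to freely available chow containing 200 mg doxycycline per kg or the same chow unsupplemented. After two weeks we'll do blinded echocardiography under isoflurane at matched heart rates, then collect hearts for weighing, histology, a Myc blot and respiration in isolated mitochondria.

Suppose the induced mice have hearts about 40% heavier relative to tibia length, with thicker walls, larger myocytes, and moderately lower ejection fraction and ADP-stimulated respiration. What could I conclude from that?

Your groups share genotype, background, age and base diet, so transgene insertion effects and any uninduced leak should cancel. What doesn't cancel is doxycycline, which only the induced mice receive. It can inhibit mitochondrial translation, and you are measuring respiration, so its likely contribution needs sizing up.

A mouse eating 3–4 g of this chow daily gets roughly 20–30 mg/kg, an ordinary induction dose. To overturn your conclusion, that would have to add most of 40% to heart mass in two weeks, with thicker walls and larger myocytes. This is far beyond what doxycycline would be expected to do to a healthy heart, whereas rapid cell growth is just what Myc drives. Any reluctance to eat the chow would tend to shrink the heart, and tibia length won't shift as body weight might. A small drug effect on respiration is more credible, so that endpoint is less securely attributed.

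The other comparison that may not cancel is the mitochondrial preparation. Enlarged, diseased hearts can yield more fragile mitochondria or more contaminating protein, lowering respiration per milligram. That could contribute to a moderate deficit, but it cannot affect heart weight or ejection fraction. Citrate synthase normalisation and a cytochrome c response would check it.

Provided the blot confirms induction, you could reasonably conclude that switching on Myc in adult cardiomyocytes is sufficient to cause hypertrophy with impaired contraction within two weeks. Describe the lower respiration as accompanying that disease, since you won't know whether it is a cause, a consequence or a direct action of Myc. The result also applies to this level of overexpression, which may exceed that in natural disease. I would book the animals. A few transactivator-only littermates on doxycycline would strengthen the respiration claim, but I wouldn't expect them to change the main conclusion.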